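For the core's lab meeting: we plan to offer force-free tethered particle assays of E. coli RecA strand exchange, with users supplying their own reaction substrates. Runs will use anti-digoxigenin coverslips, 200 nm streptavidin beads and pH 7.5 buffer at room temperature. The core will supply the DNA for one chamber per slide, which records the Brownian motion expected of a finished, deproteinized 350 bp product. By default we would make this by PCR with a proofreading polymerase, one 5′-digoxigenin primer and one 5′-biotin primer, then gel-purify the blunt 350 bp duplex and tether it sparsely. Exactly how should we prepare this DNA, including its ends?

Let's start with what the bead can see. At 0.34 nm per base pair, our tether is about 120 nm long, a little over two persistence lengths, and it holds a bead of 100 nm radius. Its motion therefore depends on duplex length, bead size and the attachment points. A finished, deproteinized exchange product is ordinary B-form DNA, so making it by PCR gives us the same mechanics.

Could the ends matter? Users' products may carry a slightly different linker or a few unpaired bases. Those add a nanometre or two, changing the excursion by roughly a percent, which is less than we expect from bead-to-bead variation. A nick mostly stays stacked and changes little, and our single attachment at each end already lets the DNA swivel. A long single-stranded tail within the tether would matter, but that would be a different product from the 350 bp duplex we are offering as a reference.

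Next we can ask whether RecA could alter the standard. A full coat would lengthen it by about half, to 180 nm, and stiffen it, which we would certainly see. However, this DNA has its own chamber and needs no RecA, so there is no reason to protect its ends. Having the labels on opposite strands is also safe, since 350 paired bases will not separate in ordinary pH 7.5 assay buffer at room temperature, and the bead exerts only a tiny entropic tension.

That leaves the preparation. Free labelled primers and short products could occupy binding sites or give short tethers, but gel purification removes them. Double tethers would suppress the motion, but sparse loading makes them rare.

None of these poses an appreciable risk to the reference, so we go ahead as planned: proofreading PCR with one 5′-digoxigenin primer and one 5′-biotin primer, gel purification of the 350 bp band, and sparse tethering, with the ends left blunt and otherwise unmodified.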